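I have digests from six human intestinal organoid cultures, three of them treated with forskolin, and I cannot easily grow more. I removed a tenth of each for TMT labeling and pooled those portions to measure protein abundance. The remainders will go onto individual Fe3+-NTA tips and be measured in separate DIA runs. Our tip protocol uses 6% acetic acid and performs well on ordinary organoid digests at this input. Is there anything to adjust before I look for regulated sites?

You can proceed with your protocol as written. I would change it if the peptides going onto the tips carried TMT, since tagged phosphopeptides can be lost in the flow-through of iron or titanium dioxide enrichments. In that case, I would load the iron tips in 0.5% acetic acid, around pH 3, and check the yield with a tagged sample. Your tags went only into the portions for protein abundance, so the material being enriched is the kind your protocol already handles well.

1. Desalt the remaining digests and take equal peptide amounts.
2. Load them in 6% acetic acid, using one batch of tips and alternating treated and control samples.
3. Follow your normal washing, elution and cleanup steps, with your routine quality control digest alongside.
4. Acquire the DIA runs in random order, filter for confident site localization, and normalize the intensities.
5. Compare the groups, subtracting each protein's log fold change in the TMT data from those of its sites. This helps distinguish altered phosphorylation from altered protein abundance.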